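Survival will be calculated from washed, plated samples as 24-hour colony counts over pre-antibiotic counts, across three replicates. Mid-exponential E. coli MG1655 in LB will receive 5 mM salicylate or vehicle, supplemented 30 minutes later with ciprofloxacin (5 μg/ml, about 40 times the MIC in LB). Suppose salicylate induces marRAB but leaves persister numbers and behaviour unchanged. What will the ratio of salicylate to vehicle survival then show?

Your colony counts will register any cell that survives ciprofloxacin and regrows after washing, so it is worth asking whether ordinary cells could enter that count once marRAB is induced. Increased AcrAB-TolC efflux and reduced OmpF do raise the ciprofloxacin MIC, typically by roughly two- to fourfold. That would leave you at about 10 to 20 times the induced MIC. To make the dose nonlethal, the shift would have to approach fortyfold, well beyond what mar induction alone provides.

A smaller shift could still slow the initial killing, which might matter if you sampled after an hour. By 24 hours at this excess, though, the ordinary cells should be long dead in both arms. What remains is the persister tail, which is fairly insensitive to dose in this range and which, by your supposition, salicylate has not altered.

The denominator could also move a little, because 5 mM salicylate slows growth. If you take starting counts just before adding ciprofloxacin, the same number of persisters may be divided by somewhat fewer total cells. Thirty minutes allows only about one doubling, so partial slowing would give a factor of roughly 1.1 to 1.5, comparable to plating scatter.

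You should therefore expect a salicylate-to-vehicle ratio close to 1, perhaps slightly above it, with both arms killed down to a similar small fraction. Induction of marRAB alone should not produce a convincing several-fold increase in survival at this dose and time.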